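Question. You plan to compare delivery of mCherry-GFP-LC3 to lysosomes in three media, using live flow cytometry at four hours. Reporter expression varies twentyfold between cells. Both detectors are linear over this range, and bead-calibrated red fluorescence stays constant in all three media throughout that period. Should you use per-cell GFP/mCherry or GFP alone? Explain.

Model answer. A ratio relies on an internal reference, and misleads if the conditions shift it. In mice carrying mixed B cells, for example, vigorous mutants can slow their normal neighbours and so appear more improved than they are.

The equivalent danger here is lysosomal digestion of mCherry, which can almost keep pace with GFP quenching and conceal flux. This is seen in some labs and not others, so it needs checking for each system.

The bead calibration supplies that check. Cancellation requires red to change, and it holds steady against an external standard under these exact conditions. I would therefore use per-cell GFP/mCherry, which removes much of the expression noise, and read a lower median as greater delivery.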